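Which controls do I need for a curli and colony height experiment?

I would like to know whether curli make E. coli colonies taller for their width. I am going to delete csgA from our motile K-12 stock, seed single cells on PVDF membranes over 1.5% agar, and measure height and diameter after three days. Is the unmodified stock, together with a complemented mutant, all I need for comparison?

What catches my eye is a motile parent starting from single cells on a membrane. People count on 1.5% agar to make flagella irrelevant, but in one K-12 strain, and possibly others, that arrangement yields asymmetric colonies after a day. Removing flagellin (ΔfliC) from that strain makes them highly symmetric. With an irregular footprint, your height-to-width ratio depends on which diameter you pick, and a curli effect can get lost.

My default would be ΔfliC as the control, ΔfliC ΔcsgA as the mutant, and complementation in the double deletion.

First grow some 20 colonies of your stock under your curli-producing conditions, and compare size and roundness on days one and three. If they are already round and even, leave fliC alone. If they are not, grow a matched ΔfliC strain with them and switch if it is rounder and more repeatable.

Besides motility, you would lose flagella as a matrix component, so you would be measuring what curli do in their absence. To ask how the two fibers cooperate, you would keep flagella and allow for irregularity. As you are asking only about curli, plan on the ΔfliC set.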